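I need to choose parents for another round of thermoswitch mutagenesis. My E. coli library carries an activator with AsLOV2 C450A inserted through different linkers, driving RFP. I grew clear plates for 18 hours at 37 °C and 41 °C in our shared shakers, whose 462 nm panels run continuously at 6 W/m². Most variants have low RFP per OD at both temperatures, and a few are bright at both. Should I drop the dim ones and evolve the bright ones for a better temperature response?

Keep the dim variants and repeat the screen in darkness before choosing. Your best switches may be among them.

Ranking by these data assumes that 37 °C was the on condition. However, C450A hybrids can adopt a lit-like state during hours of modest blue light, even with shaking. Your plates received 6 W/m² × 64,800 s, or about 390 kJ/m², which is in the range that turns dark-active hybrids off. A good variant could thus have been silenced by light at 37 °C and by heat at 41 °C. Those that stayed bright may simply respond poorly to both.

1. Regrow the library at both temperatures with the panels off or in light-tight, ventilated covers. This is the change that matters most.
2. Add a replica at 37 °C under the original illumination, to learn whether light explains the first screen.
3. Include the insert-free activator and a strain lacking the activator on every plate. They reveal nonspecific effects and background, respectively.
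4. Measure the temperature in the wells. A few degrees of panel heating can resemble a light response.
5. Divide RFP by OD. For each variant, divide the dark 37 °C value by the dark 41 °C value for thermal repression, and by the illuminated value for light repression.
6. Choose parents with high dark output at 37 °C and near-background output at 41 °C, provided the insert-free control stays high.

For responsive variants, light repression of roughly tenfold or more is a fair starting guess, inferred from how strongly such hybrids respond to heat. The evidence for light switching covers few constructs, so let your replica decide. Variants that remain dim in darkness at 37 °C can then be dropped. Carrying plates through room light to the reader should make little difference.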